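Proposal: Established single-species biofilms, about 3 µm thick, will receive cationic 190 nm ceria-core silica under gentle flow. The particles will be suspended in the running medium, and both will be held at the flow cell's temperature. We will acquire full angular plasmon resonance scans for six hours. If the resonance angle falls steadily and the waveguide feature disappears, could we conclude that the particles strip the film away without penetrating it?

Review: A falling angle usually prompts questions about a change of liquid or temperature, but you have matched both.

The harder problem is that you would infer two separate events from one net change. When gains and losses feed the same reading, a decline shows only that the losses are currently larger. It cannot show that nothing was gained, or that what left the field of view has left the sample.

Your field of view extends just 300–400 nm from the gold. A film could loosen there, remain attached, and admit particles throughout. Loosening is probably why the angle can fall for approximately eight hours in this system, both with particles that penetrate and with those that do not. Losing the waveguide feature would add little, because at this thickness it can be faint and vanish as the total internal reflection edge rounds, which also happens during ordinary maturation. You might report an effective carrier as a film remover.

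Neither conclusion would follow, so revise the analysis around reflectivity at the plasmon minimum, the better early evidence of penetration. Start exposure after angle and reflectivity plateau, preserve dip depths when processing, and subtract a particle-free control. A lasting reflectivity increase beyond replicate variation would point to entry despite the falling angle. Continue to 24–48 hours if possible, when an angle above baseline would support accumulation at the base. As restructuring can also raise reflectivity, take confocal stacks to establish whether the film remains and how deep the particles lie.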